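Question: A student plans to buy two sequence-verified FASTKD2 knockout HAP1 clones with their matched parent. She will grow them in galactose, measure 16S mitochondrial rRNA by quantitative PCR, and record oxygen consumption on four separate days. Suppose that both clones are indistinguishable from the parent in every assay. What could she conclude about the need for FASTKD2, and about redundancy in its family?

Model answer: The design verifies a difference in DNA and treats it as a difference in protein. That holds only if the intact gene is active in the reference cells. Otherwise the experiment compares two samples that both lack the product, and repetition merely measures their likeness more precisely.

Parental HAP1 can express five FASTK members while having no detectable FASTKD2. The reason is unknown, and findings vary between laboratories, with some stocks apparently expressing it. Her result could thus mean either that cells cope with losing FASTKD2 or that these cells had none to lose. Claiming that it is generally dispensable, or that relatives stepped in, could bury a real function.

She can interpret the result only after testing her own parent for FASTKD2 and its five paralogs by RT-PCR and immunoblot. She should examine whole-cell lysate and enriched mitochondria, with a mitochondrial loading control, and include 143B to show that the FASTKD2 assays work. If the parent is negative, she needs an expressing line, or a comparison of introduced FASTKD2 with empty vector. If it is positive, she should blot the family in the clones, since a relative that rises might mask a defect, while one that falls would mean that more than one protein had been depleted.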